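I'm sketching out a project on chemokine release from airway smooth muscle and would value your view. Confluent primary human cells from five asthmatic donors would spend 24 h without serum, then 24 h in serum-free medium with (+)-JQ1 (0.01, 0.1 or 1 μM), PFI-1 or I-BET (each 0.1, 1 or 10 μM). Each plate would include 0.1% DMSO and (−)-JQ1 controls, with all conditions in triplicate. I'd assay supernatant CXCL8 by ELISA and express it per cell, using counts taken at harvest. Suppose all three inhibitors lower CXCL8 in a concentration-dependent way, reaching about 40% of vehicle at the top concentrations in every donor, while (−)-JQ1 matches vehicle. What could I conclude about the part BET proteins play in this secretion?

I'll follow CXCL8 from gene to final number. It is transcribed, translated and exported, then accumulates for 24 hours, with some staying inside cells or sticking to matrix and plastic. The medium change removes earlier secretion, and I see little reason for these compounds to alter adsorption or ELISA recognition. The fall should therefore reflect less release, although supernatant alone cannot separate reduced synthesis from retention.

Could cell loss explain it? About 60% of the secreting capacity would have to disappear unnoticed. Confluent, starved cells barely divide, and the harvest counts correct for losses. Viability staining would reveal dead cells still being counted, but such extensive death in a day is unlikely.

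Could the drugs act elsewhere? Three different inhibitors would need a shared off-target effect that also spares (−)-JQ1. That is far less plausible than their known common target.

I would conclude that BET bromodomain function supports a substantial part of basal CXCL8 release from these asthmatic cells, since inhibition removes about 60%. Reduced transcription is the likeliest mechanism, which mRNA measurements could test. The result would not identify the responsible BET protein, establish direct promoter action or asthma specificity, or show that the remaining 40% is BET-independent.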